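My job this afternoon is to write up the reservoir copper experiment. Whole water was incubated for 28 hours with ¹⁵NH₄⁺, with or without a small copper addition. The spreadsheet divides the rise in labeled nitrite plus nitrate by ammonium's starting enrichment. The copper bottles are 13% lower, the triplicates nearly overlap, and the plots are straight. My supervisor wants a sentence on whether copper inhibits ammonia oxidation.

I cannot write "inhibits" yet. If copper increased regeneration of unlabeled ammonium, faster label dilution could explain the entire 13%. Triplicates would share that bias, and the plots would still look straight.

I will request a repeat measuring ammonium's ¹⁵N fraction at four times in both treatments, then divide product ¹⁵N accumulation rates by each time-averaged fraction. Parallel ¹⁵NO₂⁻ bottles, where ammonia oxidation dilutes the nitrite label, would also test it.

Today's sentence is: "Apparent rates were 13% lower, but altered oxidation cannot be distinguished from altered label dilution."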